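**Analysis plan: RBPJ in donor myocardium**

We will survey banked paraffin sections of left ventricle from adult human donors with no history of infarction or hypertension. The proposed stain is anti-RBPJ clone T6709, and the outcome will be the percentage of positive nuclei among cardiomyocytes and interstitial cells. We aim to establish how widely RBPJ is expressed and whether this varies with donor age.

Before scoring, we will stain consecutive donor sections with T6709 and a total-RBPJ antibody (Cell Signaling's rabbit monoclonal), alongside no-primary controls and, if available, knockout cells. T6709 leaves resting mouse heart almost unstained despite its RBPJ, and stains strongly after injury with little change in total-RBPJ staining. Whatever the mechanism, similar behaviour here would produce false negatives. Laboratories' results vary, and human tissue may or may not follow suit. The survey will use the total-RBPJ antibody unless T6709 also gives clear, specific staining in both cell populations.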